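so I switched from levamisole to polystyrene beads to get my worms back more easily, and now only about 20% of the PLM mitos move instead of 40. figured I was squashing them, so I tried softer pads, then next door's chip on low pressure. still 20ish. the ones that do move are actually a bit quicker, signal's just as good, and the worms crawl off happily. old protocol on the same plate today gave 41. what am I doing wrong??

Probably nothing. Although levamisole stills the worm, at around 3 mM it can roughly double the moving fraction of PLM mitochondria while slowing anterograde runs, so fewer but quicker movers is what I'd expect without it. Two drug-free methods agree and the worms recover well. Softer pads and low pressure making no difference argues against squashing.

The mechanism is unknown and the effect may vary with dose and stage, so confirm it using beads with and without your usual levamisole, alongside the old protocol. Try about 15 worms each from one plate, matching stage, axon region, buffer, time since mounting and imaging settings, and score them blind.

- If only beads plus drug gives about 40%, it's the levamisole. Use drug-free mounting and treat 20% as your baseline.
- If both bead groups rise to 40%, the old buffer or waiting time was responsible, so standardize those.
- If both stay at 20%, the mounting matters. PLM is a touch neuron, and both beads and chips press on it, so try progressively less levamisole with spacers under the coverslip and see whether 40% holds.

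Also compare absolute moving and stationary counts per 100 µm in your existing movies, after registering them. Slight wriggling in undrugged worms can hide short, slow runs, which would both lower the percentage and make the remaining movers look quicker. Report moving fraction and speed separately, splitting speed by direction. Whichever method you keep, don't pool the two datasets, and rerun your controls under it.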